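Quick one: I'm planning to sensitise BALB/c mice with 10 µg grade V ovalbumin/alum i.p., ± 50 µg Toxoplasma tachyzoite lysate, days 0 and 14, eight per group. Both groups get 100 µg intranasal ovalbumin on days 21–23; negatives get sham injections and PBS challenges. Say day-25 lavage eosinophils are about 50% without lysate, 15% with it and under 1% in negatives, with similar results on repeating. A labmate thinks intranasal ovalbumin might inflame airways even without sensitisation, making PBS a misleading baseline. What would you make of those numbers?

Airway eosinophilia in this model depends on Th2 cells primed by ovalbumin and alum, which the intranasal doses then recall to the lung. An unsensitised mouse would have only four days between its first exposure and lavage, too little to build that response. Grade V ovalbumin does carry endotoxin, so your labmate is right that it can cause some inflammation alone, but that is mainly neutrophilic, and I'd expect eosinophils to stay at a few percent at most.

Both sensitised groups also get the same challenge, and your key comparison is between them. Moving the baseline from under 1% to a few percent would hardly affect a fall from 50% to 15%.

I'd read those numbers as a working allergy model in which lysate given during sensitisation reproducibly cuts the eosinophil share by about 70%, leaving it well above baseline. Report eosinophils per lavage alongside the percentages to show the size of the drop in cell numbers. Your PBS negatives are fine for this purpose.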